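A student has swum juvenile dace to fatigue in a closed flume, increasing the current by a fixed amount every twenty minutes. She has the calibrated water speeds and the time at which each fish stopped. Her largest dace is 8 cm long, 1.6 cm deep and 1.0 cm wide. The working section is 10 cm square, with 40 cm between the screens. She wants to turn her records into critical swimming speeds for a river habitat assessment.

The usual approach accepts any section that the fish blocks by less than 10%, and its flaw is that fish near that limit can tire at speeds a fifth or so too low. Water accelerates unevenly around them and their stroke becomes restricted, a loss that the standard correction mostly misses. Whether this applies here follows from the geometry.

Treating the body's cross-section as an ellipse gives A = π × 1.6 × 1.0 / 4 = 1.26 cm². The flume's area is 100 cm², so blockage is b = 0.0126. This is already below the roughly 2% recommended for accurate work. The screens are also five body lengths apart, exceeding the four needed for bursting and recovery. She can proceed as usual.

Each fish completed a step at speed U, then lasted t minutes of the next, which was faster by ΔU. Crediting that partial step in proportion gives

Ucrit = U + (t/20)ΔU.

With body length L and thickness T, the solid-blocking factor 1 + 0.4(L/T)b^1.5 adds under half a percent. She should report the speeds with the flume dimensions, and has no reason to repeat the runs.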